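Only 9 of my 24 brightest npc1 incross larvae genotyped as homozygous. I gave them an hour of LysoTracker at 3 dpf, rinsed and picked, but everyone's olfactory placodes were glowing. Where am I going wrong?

My best bet is that you're picking too soon. Olfactory placodes take up LysoTracker in wild-type larvae too, so freshly stained mutants are only slightly brighter. The contrast develops as siblings lose the dye while mutants hold it for hours. Your 9 of 24 is 38%, which isn't convincingly better than the 25% expected by chance.

First, add a washout. Stain at 1 µM for an hour, give three five-minute rinses, then leave the larvae in dye-free egg water for about two hours, in the dark at 28.5°C. Pick those whose placodes are still bright. Run known wild types alongside, and if they haven't faded, change the water and wait longer.

Use equal numbers of hatched larvae per well, and stagger the batches so that each waits the same time before viewing. Anesthetize them, orient them alike and photograph at one exposure that leaves the placodes unsaturated. Judge placode staining relative to nearby tissue, since whole-larva brightness largely reflects dye uptake and yolk signal.

Age is the next possibility. Storage builds over time, and maternally supplied Npc1 may blunt the early difference, so your allele might separate better at 5 dpf. Keep part of the clutch to stain then. It's also worth running known wild-type, heterozygous and mutant DNA alongside your samples, especially with a restriction assay, where incomplete digestion can make homozygotes for the cut allele look heterozygous.

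The sort may be less clean if your allele isn't a null. To check, image about 32 unselected larvae at each age after one, two and three hours of washout, rank them blind and genotype them all. That should give about eight mutants per age. If they cluster at the top, set your wait and cutoff from those images. When picking, take only the clear positives, at most about a quarter of a clutch. Many more than that suggests incomplete washout.

If the genotypes still overlap, switch to larval tail fin biopsies at 3 dpf and hold the fish individually while you run the PCR. For an endpoint experiment, it's often easier to assay everyone and genotype afterward, which also avoids selecting only the most severely affected mutants.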